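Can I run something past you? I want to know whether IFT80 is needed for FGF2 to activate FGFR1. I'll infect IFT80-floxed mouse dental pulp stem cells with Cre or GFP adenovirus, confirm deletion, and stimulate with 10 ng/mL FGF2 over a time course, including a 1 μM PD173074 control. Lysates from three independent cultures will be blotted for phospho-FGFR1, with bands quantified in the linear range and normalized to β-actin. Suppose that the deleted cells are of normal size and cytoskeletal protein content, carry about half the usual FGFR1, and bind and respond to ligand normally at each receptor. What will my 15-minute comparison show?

Normalizing a phosphoprotein to β-actin works as a measure of activation in the classic experiment, where one cell population is stimulated briefly and compared with its untreated self. That use silently relies on two properties: actin must represent the same amount of cellular material in each lane, and the amount of the target protein per cell must be constant.

The first property holds here. Losing a ciliary transport protein could conceivably alter the cytoskeleton, but the deleted cells have normal size and cytoskeletal protein content, so actin is a sound loading control.

The second does not hold. Phospho-FGFR1 per unit actin is the number of receptors per unit actin multiplied by the fraction phosphorylated. The first term is halved and the second is unchanged, giving a twofold effect as large as the activation defect being sought. Spare receptors could preserve a downstream response such as ERK phosphorylation, but would not restore the receptor's own phosphorylation signal. PD173074 shows that the band depends on FGFR kinase activity, but cannot separate abundance from activation.

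At 15 minutes, the Cre cells should therefore show about half the phospho-FGFR1/β-actin signal of the GFP cells, with the inhibitor suppressing both. This would be a real reduction in phosphorylated receptor per cell, but it would not mean that FGF2 needs IFT80 to activate FGFR1. Total FGFR1 should be blotted in the same lysates, including unstimulated samples. Phospho-FGFR1 divided by total FGFR1 should be about equal between groups, showing that IFT80 maintains receptor abundance while activation per receptor remains intact.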